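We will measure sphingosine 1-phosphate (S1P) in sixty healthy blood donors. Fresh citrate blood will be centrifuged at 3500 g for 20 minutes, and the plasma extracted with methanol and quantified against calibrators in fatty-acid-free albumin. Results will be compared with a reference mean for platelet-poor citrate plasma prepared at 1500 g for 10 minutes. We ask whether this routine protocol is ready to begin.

The assay is sensible, but the separation uses a severe setting with no milder one tested beside it. Many procedures have an optimum, beyond which other effects erode the gain. Seeding more cells of the oral bacterium Porphyromonas gingivalis, for example, can leave less attached biofilm, for reasons still unknown.

The authors presumably expect extra spinning only to remove more platelets, and hence more S1P. It also presses together erythrocytes, which might shed their own supply. Their donors could then appear to exceed the reference through preparation alone.

In citrate plasma, spins of at least 2000 g for 20 minutes can give slightly higher S1P than moderate ones. This is not found everywhere, and faster spins sometimes lower it, so I request a pilot. Divide each pilot donor's blood between the two settings, count residual platelets, and compare paired concentrations. A lower value at 1500 g should be expected only where counts confirm clearance. If they do, adopt 1500 g for 10 minutes to match the reference. If they do not, follow that spin by centrifuging the separated plasma at 15,000 g for 10 minutes, and count again before freezing.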